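When seated adults with their eyes covered are oscillated fore and aft at 0.3 Hz and 1–2.5 m/s², some retch or vomit within 30 seconds of reporting a stopping rating of 6 on the 0–10 Misery Scale (MISC), nominally mild nausea. Over several sessions, this happens at least once to roughly a quarter of them, even when they give ratings every 30 seconds and can report changes in between. Their earlier ratings can rise steadily or even level off before the jump. Relying on a stop at 6 to prevent vomiting therefore leaves you and your participants unprepared.

The cause is unproven. Sickness may escalate from mild nausea within seconds, or people may save the stopping number until they are about to vomit. If they report late, lowering that number alone may help little.

1. By default, plan for vomiting whenever you stop at 6. Say so in the consent form, and keep bags and cleaning supplies within reach. The rate per session is uncertain, so allow conservatively for one session in four.
2. Do not treat a plateau as a sign that vomiting is far off. Forecasts from the Oman sickness model offer no protection here, because that model always levels off under constant motion and cannot predict a jump after a plateau.
3. Check how people use the scale in your pilot. Teach that 6 means the first mild nausea, and provide a separate way to stop. Add a yes/no nausea question to each rating, watch for five minutes after stopping, then ask when nausea began and how strong it was at the stop. If it came well before 6 or was already strong, retrain and try stopping at any reported nausea. If retching follows the first mild nausea within seconds, try stopping earlier. An uneventful pilot does not establish safety.
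4. To stop earlier, first try ending motion at the first rating of 5 or higher, or 4 for more caution. This sacrifices the data on nausea. Whether this rule or asking about nausea prevents vomiting is unproven, so stay prepared.

These figures apply to young, mostly male adults of somewhat above-average susceptibility, most of whom reach 6 repeatedly without any reported retching. With gentler motion, other axes, vision, real driving or other populations, the risk is uncertain, so keep the same precautions. If you need data on nausea, stop at 6 and prepare for vomiting. If avoiding vomiting matters more, pilot a stop at 4 or 5, or at the first yes to nausea if that comes sooner.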